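Can a precise answer be a fragile one? Ageing researchers fit curves to split a drug's benefit into lower baseline mortality and slower ageing. The split can be highly significant in one mouse cohort and different in the next, probably because the fitted parameters trade off as husbandry shifts death times.

Chemists classify rings in excited molecules by their calculated magnetic shielding. A calculation can pass its own diagnostic, yet another method gives a borderline ring a different label, for reasons not established. Neither internal check varies the thing that moves the answer.

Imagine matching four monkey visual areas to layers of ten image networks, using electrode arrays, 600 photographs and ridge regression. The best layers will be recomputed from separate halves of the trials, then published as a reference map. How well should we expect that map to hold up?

With clean recordings, the halves should agree. But they share a metric, as the mice share a cohort and the calculation a method, so the map may look firmer than it is. Regression can disregard a layer's irrelevant features, whereas representational similarity analysis cannot. In human auditory imaging, swapping them substantially changes even highly repeatable assignments. In monkeys, that is grounds for suspicion.

The check is closer to the chemist's than the biologist's: reanalyse the same recordings. Assign layers with both metrics, and compare their agreement with each one's split-half reliability. If it falls far short, publish only what they share, perhaps just the order of the areas.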